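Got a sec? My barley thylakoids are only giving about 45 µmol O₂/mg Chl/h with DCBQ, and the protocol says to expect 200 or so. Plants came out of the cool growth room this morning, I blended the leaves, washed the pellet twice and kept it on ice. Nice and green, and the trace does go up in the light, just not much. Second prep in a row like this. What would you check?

I'd check the light and the DCBQ first, since both would hit two preps alike and take minutes to test. You want saturating light, usually 2,000 µmol photons/m²/s or more at the chamber, with about 10 to 15 µg chlorophyll/mL. Move the lamp closer or halve the sample. If the rate per chlorophyll rises, you were short of light.

DCBQ deteriorates in solution, so make a fresh stock in ethanol or DMSO and use 0.25 to 0.5 mM, with 1 mM ferricyanide to keep it oxidised. Take the slope from the first 20 to 30 seconds. Try 5 mM ammonium chloride too if your buffer is around pH 7.5, because a jump means the proton gradient was holding the rate back. Also check that you're at the protocol's temperature, usually 25 °C.

If none of that helps, the likely culprit is damage to the oxygen-evolving complex during isolation, which leaves the membranes perfectly green. Barley is fibrous and easy to overblend. Cut young leaves small, give them two or three five-second bursts in slushy buffer, and work in dim light. A dependable medium is 50 mM HEPES at pH 7.5, 0.4 M sucrose, 10 mM NaCl and 5 mM MgCl₂, with 0.1% BSA for grinding. Avoid Tris and keep chloride in the assay. Resuspend with a brush, store above 1 mg chlorophyll/mL and measure within an hour or two.

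Before making another prep, recheck the sums, as a missed dilution factor could explain the whole gap. Air-saturated water holds about 0.25 µmol O₂/mL at 25 °C, so at 10 µg chlorophyll/mL your target rate should raise the trace by about 13% of air saturation per minute.

If you're still stuck, run shop spinach alongside. Low rates in both implicate the assay or method. Good spinach points to the barley, and a dark-adapted leaf Fv/Fm near 0.8 would clear the plants and leave the extraction.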